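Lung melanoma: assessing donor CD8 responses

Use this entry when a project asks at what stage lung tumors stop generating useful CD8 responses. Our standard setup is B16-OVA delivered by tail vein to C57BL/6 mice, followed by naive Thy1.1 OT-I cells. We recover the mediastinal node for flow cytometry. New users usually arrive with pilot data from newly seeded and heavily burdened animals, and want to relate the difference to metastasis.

1. **Include an established tumor whose node is still clean.** Start with transfers on days 1, 7 and 14, plus unseeded hosts. The middle group matters most: expect ample antigen recognition but few IFNγ producers. Using just the two extremes would make this early failure look like a consequence of metastasis.

2. **Label day 1 as the positive control.** Its strong response is probably an artifact of injected cells dying and activating antigen-presenting cells.

3. **Use identical harvest intervals.** Otherwise, longer antigen exposure could account for group differences.

4. **Run a nonprogressing, noninvasive line alongside.** Aggressive melanoma can enter the node during the second week, midway through your assay. The second line also tests whether growth is necessary.

5. **Document node status at both ends of the assay.** Quantify a tumor-specific transcript against a housekeeping gene by qPCR, using extra mice for transfer days. Define background with unseeded nodes, and add 1 to 1,000 tumor cells to node samples to find the detection limit. Aim for roughly ten cells per million. Back this up with outgrowth cultures or fluorescent tumor cells, because the conclusion depends on trustworthy negatives.

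6. **Split each group between two readouts.** CD69 is short-lived, so measure it 24 hours after transfer. Harvest the remaining mice five days after transfer, restimulate with peptide for five hours, and stain intracellular IFNγ.

7. **Never interpret weak IFNγ alone.** It points to ignorance only when CD69 is also at background. With intact CD69, confirm proliferation by dye dilution and rule out IL-4, IL-5, IL-9, IL-10 and IL-17 production. What remains is incomplete differentiation, and finding it in persistently negative nodes shows that it needs no invasion.

8. **Pilot every new antigen or site.** Support is limited and experience elsewhere is mixed. Leave the cause open in reports, since weak dendritic cell activation and tumor-derived suppressive factors both remain possible.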